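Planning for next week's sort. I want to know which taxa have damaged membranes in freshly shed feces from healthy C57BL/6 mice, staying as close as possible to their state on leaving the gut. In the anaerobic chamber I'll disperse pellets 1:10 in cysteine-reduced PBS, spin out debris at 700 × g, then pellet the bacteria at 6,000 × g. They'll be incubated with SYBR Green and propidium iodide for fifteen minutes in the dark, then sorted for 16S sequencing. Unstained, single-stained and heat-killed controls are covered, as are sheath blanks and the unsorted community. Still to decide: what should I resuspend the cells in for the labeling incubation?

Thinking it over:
The easy choice is more of the cysteine-reduced PBS, but anything that opens membranes during those fifteen minutes will be sequenced as though it happened in the mouse. Oxygen worries me most, because it could injure strict anaerobes selectively and give me a convincing taxonomic pattern. That argues against ordinary bench PBS or a kit's aerated saline. With equilibrated, reduced buffer and labeling inside the chamber, though, I have the incubation covered.

Could PBS itself do the damage? It lacks magnesium and calcium, which stabilize outer membranes, and it may be more dilute than the fluid in a pellet. But I'm adding no EDTA or detergent, propidium still has to cross the inner membrane, and walled cells generally tolerate a modest osmotic step. They will also have taken that step during the 1:10 dispersal. Changing the salts afterward would impose a second shift without undoing the first.

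What about starvation? A rich anaerobic medium might keep the cells energized, but it would also let some taxa repair themselves or begin growing, which moves them away from the state I want. Propidium exclusion depends mainly on an intact barrier, and that should outlast a quarter of an hour without food. Filtered fecal supernatant sounds more faithful, yet mine would already be mostly PBS, and it would bring back free DNA and fluorescent material that compete for dye and blur the gates.

That leaves the cysteine. At the usual half gram per liter or so, I see little reason for it to interfere with either dye, and my stained controls will sit in the same buffer. The hydrochloride can pull the pH down, but that is settled when I make up the solution.

I'll resuspend in the same cysteine-reduced PBS, near neutral and pre-equilibrated in the chamber, and label there. I'm fairly confident this disturbs the cells least. My one precaution is to stain in small batches and carry them out sealed, so each is sorted promptly after opening.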